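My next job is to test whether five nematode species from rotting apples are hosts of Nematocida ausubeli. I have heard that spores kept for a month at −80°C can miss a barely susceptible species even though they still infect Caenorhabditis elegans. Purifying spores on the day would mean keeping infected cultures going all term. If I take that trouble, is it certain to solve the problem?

No, although it is my best bet. The failure itself is known: stored spores can leave Oscheius tipulae uninfected while infecting essentially all C. elegans. Storage probably weakens them, and fresh spores escape both freezing and ageing. However, the contrast comes from separate assays, where host condition or effective dose could have differed. Fresh spores are workable, but they are not proven better side by side.

I therefore need each run to show that it can reveal a marginal host, which C. elegans alone cannot do. I will split one never frozen preparation equally across all five species, plating within two hours of extraction and using two strains of each in duplicate. Alongside them go unexposed worms, C. elegans and the least susceptible known host, for me O. tipulae. I will look for meronts and spores after 72 hours at 23°C, and again at 120 hours if I see none.

I will keep the cultures going, and accept a negative, for those conditions only, when both control hosts become infected by the same preparation.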